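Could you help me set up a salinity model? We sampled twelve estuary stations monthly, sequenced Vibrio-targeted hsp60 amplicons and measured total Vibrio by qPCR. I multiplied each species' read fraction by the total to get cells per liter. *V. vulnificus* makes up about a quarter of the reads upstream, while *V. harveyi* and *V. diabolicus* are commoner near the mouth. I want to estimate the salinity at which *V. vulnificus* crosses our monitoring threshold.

Correct the fractions before fitting, because your *V. vulnificus* concentrations are probably too high. A quarter of the reads may represent only a tenth to an eighth of the cells. Like *V. cholerae*, this species carries hsp60 on both chromosomes, and primer affinity may also favor it. Halving is unreliable because the inflation depends on the accompanying species, which change along your gradient.

1. Remove off-target reads, starting at 90% identity to a Vibrio reference, and sum both gene copies within species.
2. Take even and uneven mixtures of counted cells of your main species through extraction and sequencing.
3. Calculate e = read share / cell share from the even mixture.
4. Correct each sample with p_i = (r_i/e_i) / Σ(r_j/e_j), where r is read share. Check that this recovers the uneven mixtures.
5. Multiply p by total Vibrio and fit your model. Refit across plausible efficiencies for uncalibrated species, and report the range of threshold salinities.

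Evidence for this bias is narrow, and other primers or strains could reverse it, so let your own mixtures decide.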